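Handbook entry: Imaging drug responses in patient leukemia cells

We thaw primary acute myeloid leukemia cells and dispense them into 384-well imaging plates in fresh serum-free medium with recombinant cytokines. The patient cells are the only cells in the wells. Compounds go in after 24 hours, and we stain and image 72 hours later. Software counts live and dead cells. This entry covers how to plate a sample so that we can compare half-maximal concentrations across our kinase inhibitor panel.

1. Use the fresh medium as usual. When leukemia cells are plated on a stromal monolayer, fresh serum-free medium can lead to detachment and uncountable clumps, which stroma-conditioned medium makes less likely. These wells have no monolayer to lose, so conditioning is unnecessary.
2. Mix the suspension gently while dispensing, because settling makes starting counts uneven.
3. Dose and image on schedule, so that exposure is comparable between samples.
4. Normalize live counts to vehicle wells and fit the curves, since those wells show how the sample survives without drug.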